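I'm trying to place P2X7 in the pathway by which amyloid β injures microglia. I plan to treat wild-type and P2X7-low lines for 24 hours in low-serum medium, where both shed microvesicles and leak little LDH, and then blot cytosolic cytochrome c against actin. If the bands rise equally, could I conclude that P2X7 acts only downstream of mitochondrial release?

You would be using one late measurement of a pool to say how much had flowed into it. Equal pools imply equal inflow only when outflow is also equal. People searching for metabolites that carry a drug's effect meet this problem: the active molecule can decline inside treated cells, possibly because it is being secreted, and so gets passed over.

Your cytosol is the sampled interior, and shed vesicles offer a way out. If wild-type cells both release and export more, the bands could match, and you would put P2X7 at the wrong step.

So that conclusion wouldn't follow. Amyloid-treated microglia appear to pack cytochrome c into microvesicles in a P2X7-dependent manner, which can hide or invert a difference. Blot the mitochondrial fractions, divide by VDAC, and calculate each line's percentage loss against its untreated control. Report the difference with a confidence interval across independent experiments. Low LDH doesn't exclude export, so also clear the medium at 800 × g for 10 minutes and pellet vesicles at 10,000 × g for about 30. Blot these alongside the cytosol at equal cell equivalents.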